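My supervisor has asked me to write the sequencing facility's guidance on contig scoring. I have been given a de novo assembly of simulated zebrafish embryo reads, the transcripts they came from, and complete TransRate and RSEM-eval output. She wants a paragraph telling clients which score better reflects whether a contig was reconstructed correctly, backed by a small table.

A low score could mean two things here. The contig may be wrong, or it may be correct but have lost its reads to a longer contig containing it. A heap of the second kind could settle a simple correlation contest, so my table needs two rows.

I will take reciprocal best matches, count the leftovers separately, and calculate accuracy as F = 2 × correct bases/(contig length + transcript length). Plotting scores against F should expose any heap. I will tag TransRate's minimum and RSEM-eval values at or below zero, then check the tags against assigned reads and check accurate tagged contigs for containment.

Row one will give both Spearman correlations for all matches, with ties averaged. Row two will give them for contigs that neither tool tagged. Each gets a contig count and a difference with a paired bootstrap interval, and a footnote will list tagging rules and counts per tool. Row two is selected by score, so it must never be quoted alone.

I will recommend one tool only if the rows agree. Otherwise, clients should hear that bottom-scored contigs decide the ranking.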